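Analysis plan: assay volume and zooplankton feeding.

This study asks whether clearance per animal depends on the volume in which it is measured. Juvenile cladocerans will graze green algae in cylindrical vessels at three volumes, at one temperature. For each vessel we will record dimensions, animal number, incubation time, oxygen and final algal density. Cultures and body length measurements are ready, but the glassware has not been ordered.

The natural first choice is to fix water depth and regress clearance on volume. However, larger vessels would then be relatively flatter, and flatter water raises clearance even at equal volume, probably because animals rest less and encounter more food. Fixing diameter creates the opposite bias. Grazer-free controls correct neither.

We will therefore treat r, water depth divided by internal diameter, as a design factor. Each volume V, in millilitres, will be run at r = 0.35 and r = 0.75, with diameter D = (4V/(πr))^(1/3) and depth rD in centimetres. Each combination will have six grazed vessels and six controls. Body size, animals per litre, initial food and intermittent mixing will be uniform.

The response will be V × ln(Cc/Cg)/(Nt), for final control and grazed densities Cc and Cg, N animals and time t. After checking that oxygen and control densities match, we will fit volume, ratio and their interaction.

Volume effects will be interpreted only within a ratio. Because proportional scaling is unvalidated and still alters depth, any interaction will be reported prominently.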